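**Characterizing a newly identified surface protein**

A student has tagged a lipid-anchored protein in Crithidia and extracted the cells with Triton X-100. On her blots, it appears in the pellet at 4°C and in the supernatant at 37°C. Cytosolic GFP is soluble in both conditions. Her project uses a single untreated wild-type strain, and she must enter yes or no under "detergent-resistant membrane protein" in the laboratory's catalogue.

This pattern arises because certain membranes resist cold Triton but dissolve on warming, releasing their proteins. Strongly and weakly associated proteins can both behave this way, which is why comparing strength between strains or treatments calls for an intermediate temperature.

The student, however, is classifying one protein in one strain, and the usual two temperatures answer that question. Release at 37°C argues against aggregation or cytoskeletal binding, while soluble GFP argues against incomplete lysis. She should confirm the pattern in independent cultures and enter yes.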